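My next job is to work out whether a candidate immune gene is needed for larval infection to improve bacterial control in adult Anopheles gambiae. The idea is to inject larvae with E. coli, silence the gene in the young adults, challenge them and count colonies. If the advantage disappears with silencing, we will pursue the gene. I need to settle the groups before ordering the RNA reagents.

Silencing can only remove an advantage that is there, so the larval treatment matters most. Heat-killed cells look tidy because they leave no infection in the adult. Yet in this mosquito they hardly shift loads after challenge, and I could discard a relevant gene for want of an effect to abolish. Live E. coli gives me a reduction of roughly 60–80% to work with. Undegradable beads give about 60%, but then I would be studying the gene's role in a particle response.

Early fourth instars will therefore get 69 nL of live culture in LB, about 34,000 colony-forming units, in the mesothorax. Others will get broth or nothing, with heated cells at most a side comparison. I'll split each group between gene-specific and control RNA, inject live E. coli into the thorax at five days of adult age, and count after 24 hours.

I'll judge the gene by whether silencing narrows the gap between the live and broth groups within each sex.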